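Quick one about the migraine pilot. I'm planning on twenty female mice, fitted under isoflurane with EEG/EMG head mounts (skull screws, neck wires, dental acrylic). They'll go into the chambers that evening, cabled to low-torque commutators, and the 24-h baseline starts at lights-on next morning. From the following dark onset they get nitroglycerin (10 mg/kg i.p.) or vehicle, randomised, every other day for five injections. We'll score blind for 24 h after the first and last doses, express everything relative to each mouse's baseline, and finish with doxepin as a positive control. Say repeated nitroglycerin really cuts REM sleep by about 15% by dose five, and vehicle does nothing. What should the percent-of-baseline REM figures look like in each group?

We'd like to write 100% for vehicle and 85% for nitroglycerin, but look at our denominator. The baseline starts within a day of surgery, in mice new to the cable and chamber. Postoperative pain, inflammation and unfamiliar tethering all tend to suppress REM. Dose five comes nine or ten days after surgery, when they have largely recovered.

Could the head mount itself mask the drug effect? Once healed, it is a modest burden shared by both groups. Recovery is different, because it changes between our two recordings and cannot cancel within a mouse.

Suppose, as a rough illustration, baseline REM is 70% of normal. Vehicle then reads 100/70, or 143%, and nitroglycerin reads 85/70, or 121%. A baseline deficit of just 15% would make nitroglycerin read 100%, and a larger deficit is quite plausible.

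So we should expect vehicle well above 100%, and nitroglycerin probably at or above 100% too, despite a real REM loss. Randomisation should preserve a ratio near 0.85 between groups, but uneven recovery adds noise, and doxepin won't reveal the faulty baseline. Let's allow ten to fourteen days' recovery, including several days cabled, before recording baseline. Then we can expect about 100% and 85%.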